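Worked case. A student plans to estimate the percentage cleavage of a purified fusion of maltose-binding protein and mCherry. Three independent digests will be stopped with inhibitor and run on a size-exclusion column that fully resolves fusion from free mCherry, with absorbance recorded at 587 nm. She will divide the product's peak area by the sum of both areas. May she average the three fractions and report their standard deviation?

Continued digestion in the sample queue might seem a danger, but the inhibitor prevents it. The calculation does set a fragment against its parent, which misleads whenever they yield different signals per molecule. On anti-mCherry blots, the free protein can be greatly under-counted, perhaps through poor transfer.

That failure needs a step, such as membrane capture or antibody binding, that can favour one species. Here both are read directly in solution, through the same chromophore, and the partner protein does not absorb at 587 nm. Peak areas therefore track molar amounts. She should calculate the simple fraction for each digest, and report the mean and standard deviation.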